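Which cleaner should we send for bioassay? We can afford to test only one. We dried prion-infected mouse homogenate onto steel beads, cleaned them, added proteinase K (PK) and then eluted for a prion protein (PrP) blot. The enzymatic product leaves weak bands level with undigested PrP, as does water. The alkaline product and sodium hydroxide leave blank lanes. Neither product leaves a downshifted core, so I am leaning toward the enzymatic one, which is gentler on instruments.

Scoring both products as clean could spend your bioassay on one that leaves prions behind. PrP dried and digested on steel can survive at its original size, with reduced intensity and no 6–8 kDa downshift. Notice that your criterion would also pass water.

Before choosing, run infected and uninfected beads, dried and washed alike, with and without PK. Both need convincing signal without enzyme, and the uninfected beads must go blank with it. If they do not, titrate PK and repeat the cleaner comparison. Include the free homogenates too, expecting the uninfected one to vanish and the infected one to shift.

If those controls hold, the enzymatic product's bands count as residual contamination, and the alkaline product is your candidate. Support for this band pattern comes from a narrow set of conditions, so check your beads directly by real-time quaking-induced conversion, at the highest load that keeps uninfected beads negative. You will still need the bioassay, because a blank lane does not prove that infectivity is gone.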